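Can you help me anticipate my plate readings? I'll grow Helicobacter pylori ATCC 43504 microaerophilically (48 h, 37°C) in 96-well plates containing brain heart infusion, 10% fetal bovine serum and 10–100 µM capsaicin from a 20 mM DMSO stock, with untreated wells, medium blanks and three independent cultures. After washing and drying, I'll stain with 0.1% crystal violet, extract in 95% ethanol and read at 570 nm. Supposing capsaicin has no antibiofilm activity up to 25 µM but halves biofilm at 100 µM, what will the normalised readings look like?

Your DMSO concentration rises with the capsaicin dose, while the untreated wells contain none, so it is worth working out how much the bacteria receive. From a 20 mM stock, 10 µM capsaicin brings 0.05% DMSO, 25 µM brings 0.125%, and 100 µM brings 0.5%. To distort your curve, the solvent would have to reduce growth or attachment appreciably at those levels. H. pylori in rich, serum-supplemented broth generally tolerates 0.5%, and substantial inhibition is more a concern at a few percent. DMSO is therefore unlikely to shift the readings beyond ordinary well-to-well scatter, let alone halve them. Matching it across wells is easy and good practice, but it does not change the prediction.

Subtract the medium blank from every reading, then divide each treated value by the blank-corrected untreated mean from the same culture. On your supposition, wells at 10 to 25 µM should read about 1.0, or 100% of untreated, and wells at 100 µM should read about 0.5, or 50%. An intermediate dose such as 50 µM will probably fall between those values, although your assumptions do not fix where.

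For illustration, if the blank reads 0.10 and untreated wells read 0.90, you would expect raw absorbances near 0.90 at the low doses and near 0.50 at 100 µM. The corrected values are then 0.80 and 0.40, giving ratios of 1.0 and 0.5.

Washing makes crystal violet assays somewhat noisy, so allow for scatter of roughly 10 to 20%, with some low-dose wells landing above 100%. Normalise each of your three cultures separately before averaging them. The plot should be flat through 25 µM and then fall clearly to about half at 100 µM.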